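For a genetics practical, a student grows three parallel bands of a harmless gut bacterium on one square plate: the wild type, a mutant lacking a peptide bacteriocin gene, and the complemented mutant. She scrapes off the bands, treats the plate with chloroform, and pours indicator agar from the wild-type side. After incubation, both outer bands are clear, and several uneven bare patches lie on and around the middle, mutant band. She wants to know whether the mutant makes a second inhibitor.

**1. Do the patches show that the mutant is still active?**

They do not. A poorly diffusing peptide can stay on top of the agar and be washed along during pouring, producing smears and disconnected patches. Here the liquid crossed the wild-type band before reaching the mutant. The inhibition may be real and still belong to another strain.

**2. Which experiment would settle the matter?**

She should record the mutant as unresolved, grow each strain on a separate plate, and overlay an uninoculated plate too. She should mark the bands before scraping and examine each entire lawn. Recurring inhibition with the mutant alone, absent from the blank, would indicate remaining activity. Clearing with only the wild type and complemented strain would tie the activity to the gene.

**3. Could she just move the bands farther apart?**

No distance is known to be safe. Observations are few, and the movement itself is inferred from patterns. She can test it by pouring replicates from different sides. Smears that track the flow support displacement, whereas similar holes in the blank suggest defective overlays.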